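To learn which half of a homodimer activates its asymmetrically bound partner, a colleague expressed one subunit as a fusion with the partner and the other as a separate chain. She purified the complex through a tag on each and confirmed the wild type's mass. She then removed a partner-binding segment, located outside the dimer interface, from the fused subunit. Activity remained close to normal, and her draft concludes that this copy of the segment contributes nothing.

Data like these come from capturing two chains together and later measuring the total activity of whatever they have become. In between, the complex can rearrange. Partner contacts may be what keeps it assembled, so removing one can free the separate chain even with the dimer interface untouched. Freed chains pair into wild-type homodimers, which may activate the partner in trans, meaning from outside the fused complex. An essential segment could then look useless. Her wild-type mass measurement cannot exclude this in the mutant.

The draft needs the following work.

1. Prepare the wild type, each single deletion and the double deletion, with partner alone and unfused mixtures as controls.
2. Inspect early and late fractions from the second affinity column by gel. Homodimers have two copies of the tag and elute later, so a late surplus of the separate chain is a warning. Combine only early, stoichiometric fractions.
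3. Gel-filter in the cold and assay without delay. Chilling seems to help, but clean material can separate again.
4. Above all, test every construct by size exclusion with multiangle light scattering at assay temperature, preferably in assay buffer. Search for free homodimer and species near double the expected mass. Elution position is insufficient because flexible regions change migration.
5. Compare activities with the controls, including nucleotide binding, release and turnover where applicable. Conflicting assays, or a mutant that behaves like the unfused wild-type mixture, raise suspicion of action in trans.
6. Assign roles using only constructs that remain one species of the right mass. Label the others as mixtures, in which even low activity might just reflect disassembly.

Dissociation alone does not establish rescue, and the bias will differ between systems. Adding increasing amounts of wild-type dimer to the double deletion would test its plausibility. If both single mutants stay assembled without exchanging subunits, she can compare their rates directly.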